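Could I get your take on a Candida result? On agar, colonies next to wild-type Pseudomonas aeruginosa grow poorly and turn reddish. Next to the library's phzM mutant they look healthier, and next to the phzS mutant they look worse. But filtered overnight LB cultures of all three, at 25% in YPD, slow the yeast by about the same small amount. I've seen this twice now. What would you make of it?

My best bet is 5-methylphenazine-1-carboxylic acid (5MPCA). PhzM makes it from PCA and PhzS converts it to pyocyanin, so the phzM mutant lacks it and the phzS mutant can release more in agar cocultures, where it kills Candida and turns it red.

Your filtrates fit that explanation. Overnight LB cultures can contain almost no 5MPCA, even with phzS disrupted, though this may not hold everywhere, so check yours by LC-MS (m/z 239.08). It is also reactive and short-lived, so a neighboring colony can supply it continuously while a filtrate retains little, and you diluted it fourfold. The small shared effect probably reflects diluted YPD or other bacterial products, which a 25% sterile LB control will help distinguish.

I'd next grow each strain on your usual agar, with the yeast on a 0.2 µm membrane over the bacteria, plus a yeast-only control. Photograph and count viable yeast at 24, 48 and 72 hours. Redness and killing that are strongest with phzS and weakest with phzM would support a diffusible product. If the membrane abolishes both, close contact may matter.

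Because these are library mutants, confirm the insertions by PCR and check that they grow comparably. Complementation, or loss of the effect in a phzM phzS double mutant, would make the case convincing. For a liquid assay, try fresh phenazine methosulfate as a surrogate, protected from light, rather than concentrating the filtrates. For 5MPCA itself, mixed with its red derivatives, try filtrate from E. coli expressing phzA-G, phzM and a late-frameshifted phzS, grown at 30 °C under selection. Adding 5 mM dithiothreitol boosts its antibacterial activity, but you'd need to establish the dose and any benefit for Candida against matched empty-vector filtrate.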